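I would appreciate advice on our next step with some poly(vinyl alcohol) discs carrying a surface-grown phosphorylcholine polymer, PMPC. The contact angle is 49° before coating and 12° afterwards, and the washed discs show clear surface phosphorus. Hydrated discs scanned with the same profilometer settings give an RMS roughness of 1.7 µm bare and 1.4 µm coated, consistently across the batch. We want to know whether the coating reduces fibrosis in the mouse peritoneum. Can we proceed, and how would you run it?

Yes, proceed with this batch. A large gain in wetting is a concern when unrestricted growth has produced a thick, rough brush, which can provoke more fibrosis than bare gel. Your matched scans show that the coated discs are no rougher than the bare ones, so that roughening is absent. Together with the phosphorus signal, the lower angle can be read in the ordinary way, as evidence of a hydrophilic coating. Run a standard implant comparison.

1. Take coated and bare discs from the same gel preparation, matched for diameter, thickness and edge finish. Discard any that are chipped or torn.

2. Wash both groups thoroughly and prepare them by the same sterile procedure. Check endotoxin, and measure residual copper if you used a copper catalyst.

3. Choose capsule thickness as the primary outcome. Set the group size from the smallest difference that would matter and the variability in your model, and obtain animal ethics approval.

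4. Randomly assign mice of the same strain and age to coated or bare discs, balancing sex and surgery day. Use the same placement and pain relief throughout.

5. Retrieve the discs at a time fixed in advance, such as six weeks. Record whether each is free, adherent, encapsulated or fractured, and keep any attached tissue in place.

6. Fix and section the samples, and stain for collagen with Masson's trichrome. Have someone unaware of the groups measure capsule thickness and collagen per area at preset positions.

7. Average the readings within each mouse, since the animal is the experimental unit. Report group differences in capsule frequency, thickness and collagen with confidence intervals.

Base your conclusion on those tissue measurements, because wetting alone cannot predict fibrosis. The answer will apply to the strain, site and duration that you tested.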